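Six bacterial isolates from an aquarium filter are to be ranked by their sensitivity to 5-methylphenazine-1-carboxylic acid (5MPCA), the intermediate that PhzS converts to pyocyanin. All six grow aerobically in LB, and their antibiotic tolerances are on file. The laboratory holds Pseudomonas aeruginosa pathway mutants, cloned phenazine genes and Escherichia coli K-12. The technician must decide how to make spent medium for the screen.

Question 1. Which strain should supply the compound?

Answer. Choose E. coli expressing phzA-G, phzM and phzS with a frameshift at nucleotide 998, constitutively, from a low- to medium-copy plasmid. A Pseudomonas phzS mutant is tempting, but its overnight supernatant may hold hardly any 5MPCA. The ranking could then reflect unrelated products.

Question 2. Which conditions give an active preparation?

Answer. Grow shaken LB cultures overnight at 30 °C. Retain the plasmid's antibiotic wherever the isolates tolerate it, because unselected cultures yield less. Pellet the cells, filter at 0.22 µm and boost activity with 5 mM dithiothreitol at the last moment. Aerate the twofold dilution series well, and expect to need half-strength filtrate or more.

Question 3. What makes the ranking believable?

Answer. Experience with these sources varies among labs, so verify production by positive-mode LC-MS within 10 ppm of m/z 239.0815. Match antibiotic, reductant and dilution in controls from empty-vector, phzA-G-only and complete-pathway strains. Titrate dithiothreitol alone on each isolate. Describe the result as sensitivity to 5MPCA plus its spontaneous red derivatives.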